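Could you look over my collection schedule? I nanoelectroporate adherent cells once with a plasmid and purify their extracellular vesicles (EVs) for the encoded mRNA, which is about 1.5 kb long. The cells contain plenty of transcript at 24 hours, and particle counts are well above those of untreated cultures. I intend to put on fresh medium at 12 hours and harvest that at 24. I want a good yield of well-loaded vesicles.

Save those first 12 hours. EV mRNA can peak near 8 hours, ahead of particle release, and then fall quickly despite continued expression and secretion.

Collect and replace medium every 4 hours from poration through 32 hours. For each fraction's purified small EVs, measure particles (N) and, after DNase treatment, transcript copies (M). Compare ΣM and ΣM/ΣN at successive endpoints, stopping once you gain many particles but few copies. Try 0–16 hours initially, but rely on your own curves, since these timings are not established across cell types.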